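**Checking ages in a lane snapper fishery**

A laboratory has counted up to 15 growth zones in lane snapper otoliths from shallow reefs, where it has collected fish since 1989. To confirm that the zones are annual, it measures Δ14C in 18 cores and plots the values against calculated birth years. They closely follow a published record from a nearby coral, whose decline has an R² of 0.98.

This agreement cannot yet confirm the ages, because even a tightly fitting coral can lie above what local fish record. Measure Δ14C in the edges of archived adult otoliths, date each to mid-formation, and compare slope and level with the coral over shared years. For cores matching the coral:

Estimated age − true age ≈ −(coral Δ14C − edge Δ14C) / |slope|.

A coral 5‰ too high, declining by 2.3‰ annually, conceals about two years of underageing. If the series differ, test the counts against the otolith line.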